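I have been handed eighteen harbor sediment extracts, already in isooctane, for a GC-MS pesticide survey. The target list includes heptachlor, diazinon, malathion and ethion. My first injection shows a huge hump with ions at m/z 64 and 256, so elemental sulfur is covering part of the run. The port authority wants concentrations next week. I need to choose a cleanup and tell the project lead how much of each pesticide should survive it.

My first thought is to avoid copper, since EPA Method 3660B warns that it degrades these very four. But that warning concerns fine powder. With coarse, activated, well-rinsed granules, I should expect about 85–90% back from solvent, even after a night in the fridge. Borrowing the powder losses could put my forecast tens of points too low, and ranking the four by reactivity would exaggerate their differences.

Would tetrabutylammonium sulfite be safer anyway? It takes more work and tends to recover a minority of compounds poorly, so granules come first. Their smaller surface probably explains their gentleness, but rinsing and cold may contribute, so I will keep every step.

1. I will take high-purity copper granules of 10–40 mesh and activate them with concentrated hydrochloric acid.
2. I will rinse them three times with ultrapure water, three times with methanol and three times with dichloromethane.
3. Each extract gets roughly half a teaspoon at a time until fresh copper stays bright.
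4. I will refrigerate overnight and add more if further darkening appears.
5. Alongside, I will run triplicate solvent spikes, untreated counterparts and a treated blank to catch phthalates and adipates.
6. I will add internal standard after cleanup and normalize every response to it. Percentage recovery is 100 × treated response / untreated response.

If the four come back well below 80%, I will look at particle size, leftover acid and dose before changing methods. The other targets need checking too, since an occasional compound can lose half.

My forecast rests on thin evidence, limited to isooctane at around 1 ng/µL. It does not cover harbor mud, much lower levels, heating or longer contact. Before reporting, I will confirm recovery in a spiked real extract, subtracting the native amount, and make sure the sulfur hump has gone.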